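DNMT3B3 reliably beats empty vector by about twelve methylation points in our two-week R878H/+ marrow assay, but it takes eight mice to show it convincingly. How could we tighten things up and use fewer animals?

I'd split each mouse's marrow between both vectors and analyse the paired differences, which removes much of the variation between animals. If you already do that, work through these in order:

1. Check how far the control rises. R878H/+ cells can partly remethylate with empty vector alone, probably because cytokine culture keeps their remaining functional DNMT3A high. Compare day 0 DNA with empty vector and wild type at two weeks. The gap between those last two is your largest likely effect, and twelve points may already be most of it. If the control has risen, pilot harvests on days 5, 8 and 14, switching only if separation improves, since rescue takes time too.
2. Standardise the cells. Start with sorted progenitors from age- and sex-matched mice, and harvest the same immunophenotype, since cell mixture shifts methylation.
3. Sort transduced cells within a fixed reporter window, because untransduced cells dilute the effect unevenly.
4. Run two or three separate transductions per arm and average them. This reduces noise, although the mouse remains your replicate.
5. Convert paired samples on one plate, and use the mean of a preselected locus panel as your single endpoint.

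Size the next experiment from the standard deviation of your existing paired differences. For twelve points at 80% power and two-sided 5% significance, an SD of ten needs about eight mice, seven needs five, and five needs four.

Freezing spare progenitors lets you optimise without new animals, once you've checked that thawed cells respond similarly.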